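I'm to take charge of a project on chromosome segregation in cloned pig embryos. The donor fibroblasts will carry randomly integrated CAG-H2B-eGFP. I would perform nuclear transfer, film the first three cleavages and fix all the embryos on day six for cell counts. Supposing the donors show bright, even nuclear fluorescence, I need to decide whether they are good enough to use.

The combination of pigs, cloning and this reporter makes me stop for a moment. Pigs carrying CAG-H2B-eGFP with interferon-β matrix attachment regions and PGK-puro can look fine as piglets and become lame and ataxic at three to five months. Nobody is sure which part of that construct does the harm. If I wanted adult animals, I would put IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele and watch the founders grow up.

But all my embryos are fixed on day six. None goes into a sow, and none will ever have a nervous system. That disease cannot arise in this experiment, and retargeting the donors would cost me time and about half their brightness.

What I need is visible chromatin during cleavage, and an early screen answers that. I'll confirm uniform nuclear signal in the donors, check it again in the first reconstructed embryos and keep the laser power low. As usual, I'll leave some embryos unfilmed to check for light damage. If the donors are evenly labeled, I'll use them.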